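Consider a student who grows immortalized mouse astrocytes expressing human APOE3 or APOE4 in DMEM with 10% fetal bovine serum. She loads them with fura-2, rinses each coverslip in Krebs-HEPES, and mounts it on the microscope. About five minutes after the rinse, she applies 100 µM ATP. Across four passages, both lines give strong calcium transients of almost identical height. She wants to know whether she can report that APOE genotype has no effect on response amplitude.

The telling detail is the five minutes spent without serum. Within 2-5 minutes of losing serum or its lipoproteins, APOE3 peaks climb to APOE4 levels, while APOE4 peaks barely move. Ordinary saline can thus erase a roughly 2.5-fold difference.

She should repeat the comparison with 10% fetal bovine serum in the washes, recording bath and ATP solution, and treat five minutes of withdrawal as a separate condition. Because the evidence is limited to one pair of lines, she should confirm that five minutes back in serum lowers her APOE3 peaks again.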